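Retinal flat mounts are meant to reveal how densely nerve cells populate the back of the eye. Preparing them sacrifices some of the outer margin, where cells are fewest. The count then misses cells altogether, while the density of the surviving tissue overstates that of the intact retina.

Filters are meant to gather the microbes in seawater for identification. Yet very small, slender cells escape even a sterilising grade, leaving larger types overrepresented. Each method loses a particular kind of material, and so alters proportions as well as totals.

**Exercise.**

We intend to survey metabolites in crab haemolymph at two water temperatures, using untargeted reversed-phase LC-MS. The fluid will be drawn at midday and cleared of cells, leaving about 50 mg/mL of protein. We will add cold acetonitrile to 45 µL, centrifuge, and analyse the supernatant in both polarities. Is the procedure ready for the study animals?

**Solution.** The survey makes a claim about a whole fluid from one separated phase. Whenever components divide unequally between phases, those favouring the rejected one read low. The lost margin and the filtrate correspond to our substantial pellet, and the missing cells to any metabolites stuck to it. Temperature responses among those compounds could go unnoticed, although crab proteins may bind differently from ours.

Run a pilot first. For serum and plasma, adding formic acid to 1% (v/v) ahead of acetonitrile increases signal in both polarities and reproducibility chiefly in positive mode, perhaps by loosening protein binding. Smaller doses fall short, and acid added after extraction does not restore the signal. Vortex five 45 µL pool portions with 5 µL of 10% acid and five with water, then precipitate each with 200 µL of solvent. Acidify the study samples only if the pilot shows higher intensities, lower variation and intact priority analytes.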